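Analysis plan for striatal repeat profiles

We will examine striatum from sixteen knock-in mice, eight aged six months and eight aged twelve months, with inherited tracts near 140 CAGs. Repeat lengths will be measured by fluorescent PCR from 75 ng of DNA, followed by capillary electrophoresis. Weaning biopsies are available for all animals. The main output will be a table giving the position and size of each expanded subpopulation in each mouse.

Every mouse will receive five independent PCRs initially, each run separately. Although each tube holds about 10,000 genomes, expanded peaks vary between reactions, possibly because few templates amplify. One trace could therefore present chance bumps as populations, and reinjection would merely repeat them.

We will fit Gaussians to area-normalized traces and match components across reactions. Each entry will give mean position, height and area, their standard deviations, and the number of reactions showing it. Inconsistent peaks will be flagged. Because evidence on replicate numbers is thin, we will add reactions if the observed scatter requires them.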